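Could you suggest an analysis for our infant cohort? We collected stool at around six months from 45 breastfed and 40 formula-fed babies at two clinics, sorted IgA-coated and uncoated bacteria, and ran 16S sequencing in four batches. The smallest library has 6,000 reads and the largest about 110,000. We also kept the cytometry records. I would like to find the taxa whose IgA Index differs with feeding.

The standard route is to subsample to 6,000 reads and compare feeding groups, but the index can still reflect how unevenly a baby's two fractions were originally sequenced. Evidence on how much is limited, so estimate it in your cohort.

Start by computing rel_depth = log2(coated reads / uncoated reads) from raw totals, and graph it by feeding and batch. Nearly separate feeding groups would mean resequencing or declaring the result confounded.

Only then should you rarefy, score taxa and remove sparse ones within batches. Run a Euclidean PERMANOVA for rel_depth and batch, adding feeding last and permuting within batches. For individual taxa, use:

index ~ feeding + rel_depth + batch + clinic + age + sex

Apply false discovery rate correction, bootstrap the hits, and look for consistent directions across batches. Be wary of any that fade once rel_depth is included or zeros are excluded.

Breast milk supplies IgA, so the imbalance might partly reflect real coating. Check it against your sorted cell counts and IgA+ percentages, and publish estimates both with and without adjustment.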